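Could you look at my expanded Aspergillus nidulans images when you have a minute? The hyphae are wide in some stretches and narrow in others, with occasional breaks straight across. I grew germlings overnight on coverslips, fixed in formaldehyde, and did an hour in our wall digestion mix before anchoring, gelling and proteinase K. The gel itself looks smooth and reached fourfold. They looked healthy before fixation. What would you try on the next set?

My best bet is incomplete wall digestion. Remaining wall holds some stretches narrow while their neighbours expand, snapping hyphae even in a perfect gel. Proteinase K won't remove it.

1. Digest sister coverslips for one, two and four hours with fresh enzyme, washing out the fixative thoroughly first.
2. Check that your mix has both glucanase and chitinase activity, and supplement whichever is missing.
3. Stain with calcofluor before gelling, alongside an undigested control. Choose the shortest treatment that removes most wall signal while preserving shape.
4. If patches persist, try germlings grown for six to eight hours at 37°C, since younger walls usually digest more readily.

If breaks continue with the wall gone, use fresh anchoring reagent and extend proteinase K overnight. Success means evenly wide hyphae, about four times their original diameter.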